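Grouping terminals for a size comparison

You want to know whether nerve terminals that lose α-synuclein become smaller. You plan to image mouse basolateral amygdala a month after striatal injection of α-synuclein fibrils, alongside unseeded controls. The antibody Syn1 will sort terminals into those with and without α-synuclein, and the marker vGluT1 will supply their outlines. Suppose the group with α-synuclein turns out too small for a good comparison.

The usual first move is to collect more images. That adds terminals without making the groups valid. In this seeded tissue, Syn1 labels about a quarter of vGluT1 terminals, while Syn9027, directed at another part of α-synuclein, labels about three quarters. Mean intensity drops roughly a third with either. Your "without" group would therefore include many terminals that another antibody detects, although which antibody better reflects their contents is still an open question.

Stain adjacent sections in one run, pairing vGluT1 with each antibody, and include negative controls, ideally knockout tissue. Outline terminals by vGluT1 alone and measure background-subtracted intensity. Divide each value by that antibody's unseeded mean, then repeat the sorting and size comparison at several identical cutoffs above background, summarizing within each mouse.

If the antibodies converge at matched cutoffs, the gap came from scoring, so relate size to intensity directly. If they still differ, show the size analysis for each. Either way, report both antibodies' intensities and positive fractions, and name the groups by their staining.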